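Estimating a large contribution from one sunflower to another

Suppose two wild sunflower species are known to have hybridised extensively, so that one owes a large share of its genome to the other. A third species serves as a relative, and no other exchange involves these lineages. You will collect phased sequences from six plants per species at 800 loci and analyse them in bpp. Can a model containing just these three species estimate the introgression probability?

It can. Small species sets call for suspicion when the signal amounts to a few percent and each species is represented by one sequence. Decisive support can then come and go as species or other gene-flow events are added, as is established for one weak event in Drosophila coding data. Such a claim needs runs across several species sets and models, including one with the whole clade.

The sunflower design supplies several phased sequences per species, and it concerns strong flow between known lineages with no competing events. There is no faint signal resting on single sequences, and no doubt about which branch received the genes. The usual analysis applies.

Specify the three-species tree and add the known introgression event. Assign every haplotype to its species, and set priors for population sizes, divergence times and the introgression probability. Run independent chains and check that they agree. Then report the posterior mean and 95% credible interval of the introgression probability, together with the model under which you estimated it.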